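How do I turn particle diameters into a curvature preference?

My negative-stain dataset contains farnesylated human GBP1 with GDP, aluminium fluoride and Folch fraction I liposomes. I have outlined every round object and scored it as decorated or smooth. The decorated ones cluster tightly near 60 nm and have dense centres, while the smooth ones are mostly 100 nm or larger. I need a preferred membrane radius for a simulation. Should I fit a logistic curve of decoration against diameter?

Hold off on fitting, because your decorated objects probably contain no membrane. Beside Folch vesicles, GBP1 mainly tucks its farnesyl groups into free polymers, seen as striped stacks or as discs about 59 nm across with a central hub. Your fit would turn a polymer's size into a curvature preference. A real coat adds about 28 nm per side, so a 100 nm vesicle would span roughly 156 nm, allowing for distortion in stain.

First, image an activated reaction without liposomes and exclude matching particles from your counts.

Next, rebuild the experiment with brain polar lipid extract, or with Folch containing 25% cholesterol. Simply raising the charge with phosphatidylserine or PI(4,5)P2 does not bring the protein onto Folch.

These preferences are not firmly established and labs report differing results, so verify your lipids by FRET. Use C-terminal Alexa Fluor 488 and 0.5% rhodamine-PE, excite at 495 nm, and subtract direct acceptor emission. Activation should clearly raise I590/(I590 + I520).

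Only then score fringed and bare vesicles across a range of sizes, taking each radius at the bilayer.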